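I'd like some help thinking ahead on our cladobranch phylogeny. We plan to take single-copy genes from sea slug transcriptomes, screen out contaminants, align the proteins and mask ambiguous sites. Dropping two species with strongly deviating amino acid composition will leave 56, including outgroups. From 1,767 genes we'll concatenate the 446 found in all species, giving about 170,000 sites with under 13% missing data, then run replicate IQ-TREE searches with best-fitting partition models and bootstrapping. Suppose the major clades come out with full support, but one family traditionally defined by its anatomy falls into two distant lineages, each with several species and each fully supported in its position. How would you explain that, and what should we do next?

The family is most likely not a natural group. Its defining anatomy either evolved twice or is an ancestral condition retained in two separate lineages, and the next step is to re-examine those characters and revise the classification.

Gene filtering and model choice can move short, difficult branches, even ones with full bootstrap support. To explain this result, though, they would have to carry a whole group of species across several well-supported nodes. That is unlikely with 446 genes present in every species, little missing data and the compositional outliers removed. Having several species in each lineage also makes a misidentified or contaminated sample an implausible cause. Convergence, by contrast, is quite reasonable in cladobranchs, where the radula, cerata and digestive gland are closely tied to diet and defence.

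Map the diagnostic characters onto the tree to distinguish convergence from retention, and examine vouchers for features uniting each lineage. The lineage containing the type genus keeps the family name, while the other needs an available name, a new one or transfer to its relatives' family.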